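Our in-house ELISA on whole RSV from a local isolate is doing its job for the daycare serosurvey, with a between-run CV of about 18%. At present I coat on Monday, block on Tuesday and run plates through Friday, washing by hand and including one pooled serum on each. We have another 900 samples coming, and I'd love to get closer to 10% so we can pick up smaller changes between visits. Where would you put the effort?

I'd put the effort into a standard curve on every plate. A single pool reveals drift but corrects it poorly. Make that pool into seven or eight twofold dilutions in duplicate, fit a four-parameter curve and report relative units, repeating samples that fall near either plateau. Add independent high and low controls to track your CV, and freeze enough single-use aliquots for the whole study.

Just as valuable, and free, is running all of a child's visits on the same plate. Between-run variation then largely drops out of the change you care about.

Next, remove plate age as a variable, since Friday's antigen has sat three days longer than Tuesday's. If your virus is unfixed, the fridge may not protect it, as some isolates lose prefusion F faster at 4°C than at 20°C. Plot your existing pool values by weekday to see whether age matters. If they trend, try coating for one to two hours in PBS at 20°C just before each run. Even a flat plot could hide a loss before Tuesday, and plate-bound virus may behave differently, so compare fresh and stored plates using AM22 for prefusion F and palivizumab for total F. Either way, reserve one aliquoted antigen batch and one conjugate lot for all 900 samples.

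After that, time the substrate step exactly and bring reagents to room temperature. I'd only consider a plate washer if duplicates often differ by more than 10% despite consistent wash volumes and soaks.

Try the changes on about 20 previously tested sera over three runs, which also links old results to new. A CV of 10 to 12% is a realistic target.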